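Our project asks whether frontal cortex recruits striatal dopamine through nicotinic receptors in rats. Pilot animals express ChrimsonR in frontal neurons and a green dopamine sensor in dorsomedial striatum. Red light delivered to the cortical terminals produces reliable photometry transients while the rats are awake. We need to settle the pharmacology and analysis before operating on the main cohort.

The usual first choice would be an intraperitoneal injection of mecamylamine. We will not rely on it because, in mice, even 10 mg/kg can spare optogenetically evoked dopamine that local delivery cuts by more than half. Suppression of a sensory response would not validate the injection. Peripheral effects limit higher doses, and dimmer stimulation may not help.

**Collection**

1. We will implant optofluid cannulas, which combine a fiber and a drug channel, so that stimulation, recording and infusion share one site.
2. We will dissolve fresh mecamylamine in sterile saline at 2 µg/µL, filter it, and load a pump-mounted 10 µL gas-tight syringe.
3. Baseline will last about 7.5 minutes, with stimulation every 30 seconds. We will deliver 10 ms pulses of 625 nm light at 5.5 mW, singly and in 20 Hz trains of three and ten.
4. We will infuse at 0.06 µL/min and repeat the recording after about 10 minutes, when 1.2 µg has been delivered.
5. Each rat will receive an identical saline infusion on another day, in counterbalanced order.

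**Analysis**

1. We will z-score each session's two recordings with one shared mean and standard deviation.
2. We will take the peak within two seconds of stimulation and calculate percent remaining as 100 × post-infusion peak / baseline peak.
3. We will compare drug with saline within rats at each pulse number, which accounts for rundown and fluid delivery.

**Interpretation**

A greater loss with drug will support nicotinic dependence. Any remainder could reflect incomplete block, muscarinic signaling or cortical collaterals to the midbrain. Because the roughly 10 mM infusate may also block NMDA receptors, we will check whether evoked acetylcholine survives it, which is not established. These settings rest on limited mouse evidence, so we will check their effect and tolerability in the first rats.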